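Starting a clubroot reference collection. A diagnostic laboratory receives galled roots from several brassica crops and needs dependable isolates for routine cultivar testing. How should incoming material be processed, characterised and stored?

Keep each submission as a separate field population, stored as frozen galls, and raise standards from single infected root cells. Plasmodiophora brassicae cannot be grown on agar, and field galls often contain several pathotypes. One cell's thousands of spores are usually nearly uniform and infect far more reliably than a single spore.

Record crop, cultivar, field and date, wash firm galls, and freeze some as the untouched original. Confirm identity by microscopy and species-specific PCR. Blend the rest in water, filter through muslin, wash by centrifugation and count with a haemocytometer. Apply 1 to 2 ml at ten million spores per ml to week-old seedlings of a universally susceptible Chinese cabbage, such as ECD 05. Grow at 20 to 25°C and pH 6 to 6.5, keep wet for two weeks, and harvest at six weeks. Use separate trays and uninoculated controls, and autoclave waste.

For standards, raise fresh five-week galls on susceptible canola, as other material is unproven. Digest chopped tissue for 90 minutes in protoplast buffer with 1% cellulase and 0.5% pectolyase. Under an inverted microscope, pick several intact, spore-filled cells and wash off free spores. Vortex each with beads in 100 µl of water and inoculate three seedlings. Sequence each isolate alongside its parent, accepting about 1% mixed SNPs or less.

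Pathotype on the European Clubroot Differential set, or the smaller Williams set if resources are tight, adding locally important resistant cultivars. Score about 30 plants per host from 0 to 3, and repeat independently. One isolate cannot represent a field.

Store master and working batches at minus 20°C in single-use portions, with a backup in another freezer. Prepare suspensions fresh, check infectivity annually and renew every few years from the master, retyping afterwards, because repeated passage can shift virulence.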